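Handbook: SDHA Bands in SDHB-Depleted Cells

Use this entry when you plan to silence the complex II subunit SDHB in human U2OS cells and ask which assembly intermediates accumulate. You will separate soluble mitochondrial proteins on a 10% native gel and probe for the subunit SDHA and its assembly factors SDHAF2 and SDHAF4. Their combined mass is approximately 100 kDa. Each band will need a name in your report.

Purified human SDHAF4 forms a ladder on 10% native gels and moves SDHA complexes up to roughly 150 kDa, so adding masses can misname bands.

1. Load verified complexes, each partner and SDHAF4 dilutions beside your extract, because different labs get different positions.
2. Probe whole lanes for every component, because separate species can overlap.
3. For any membrane protein, spike its standard into the extract, because detergent and lipid alter migration.
4. Co-immunoprecipitate, because sharing a band doesn't prove binding.
5. Name a complex when its position and binding both fit.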